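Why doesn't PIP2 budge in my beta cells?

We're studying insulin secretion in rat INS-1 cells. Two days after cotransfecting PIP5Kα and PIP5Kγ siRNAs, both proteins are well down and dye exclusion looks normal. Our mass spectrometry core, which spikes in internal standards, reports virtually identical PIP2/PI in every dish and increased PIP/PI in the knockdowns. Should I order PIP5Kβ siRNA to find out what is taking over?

Those numbers come from dividing each lipid by PI, which cancels differences in cell input but also builds in any change in PI itself. You would get your pattern if PIP2 held and PIP rose. You would also get it if PI and PIP2 fell together while PIP held. Double knockdown can reduce PI without killing cells, though that isn't established for beta cells, and spiked standards only correct recovery.

Before ordering anything, ask the core for PI relative to its spike alone. Compare equally plated dishes within each transfection, with counts or protein to check input. Pursue compensation only if the confidence interval excludes a PI drop big enough to hide a loss you care about.

If PI moved, recalculate each lipid against its spike and independent input. Precision may suffer badly. You need around 16 × (CV/d)² dishes per group for 80% power, so a 30% coefficient of variation and a 20% change would require 36.

If you can't resolve it, call it undetermined. Try a 30-minute pan-PIP5K inhibitor dose series, confirm that PI holds, and repeat with another compound.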